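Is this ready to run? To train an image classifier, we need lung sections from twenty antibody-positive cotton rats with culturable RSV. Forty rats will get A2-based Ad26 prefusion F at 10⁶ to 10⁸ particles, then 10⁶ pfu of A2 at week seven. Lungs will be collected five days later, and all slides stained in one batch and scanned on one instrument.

Classifiers readily learn batch artefacts, but your uniform staining and scanning address that. Ask instead whether the class you want will exist, since it requires a protective response and its failure together. When protection works like a switch, such cases stay rare even under extra pressure.

Against A2, seroconversion with this vaccine nearly guarantees a plaque-free lung. You may well get no qualifying rats, and labelling inflamed sections as breakthrough would teach the classifier the wrong thing.

So revise it first. Using 10⁶ pfu instead of 10⁵ buys almost no breakthrough and tends to increase alveolitis regardless of vaccination. Challenge with 10⁵ pfu of RSV B Wash 18537, and also drop the vaccine to the edge of seroconversion, 2×10⁵ to 6×10⁵ particles. Roughly half may qualify at the bottom of that range and a fifth at the top. Pilot your lot before fixing numbers, and label each slide by that rat's prechallenge serology and lung plaques.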